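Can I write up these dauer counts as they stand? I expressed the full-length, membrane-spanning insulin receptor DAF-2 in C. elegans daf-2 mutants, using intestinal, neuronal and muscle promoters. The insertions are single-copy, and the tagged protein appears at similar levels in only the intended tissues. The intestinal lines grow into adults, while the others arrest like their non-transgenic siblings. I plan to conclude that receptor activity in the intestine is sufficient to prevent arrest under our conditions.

Yes, that conclusion follows. Rescue becomes harder to interpret when the protein can leave the cells that make it. Proprotein convertases, for instance, occasionally rescue from tissues that make no detectable substrate, possibly by being secreted. Even for those enzymes, findings vary between labs, and anyone studying one should check with several promoters and tissue-specific removal.

Your construct encodes a membrane-spanning receptor, which stays with the cell that produces it. You have also seen that it is confined to the intended tissue, so you can read the rescue in the usual way.

For each line, subtract the transgenic dauer fraction from the mutant fraction, then divide by the difference between the mutant and wild-type fractions. A value of one means complete rescue, and zero means none. Show independent plates with confidence intervals, and include the sibling controls and expression images.

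Then state that intestinal DAF-2 is sufficient to prevent arrest in your assay. That claim needs no substrate mapping or cleavage blots, so go ahead and write it up.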